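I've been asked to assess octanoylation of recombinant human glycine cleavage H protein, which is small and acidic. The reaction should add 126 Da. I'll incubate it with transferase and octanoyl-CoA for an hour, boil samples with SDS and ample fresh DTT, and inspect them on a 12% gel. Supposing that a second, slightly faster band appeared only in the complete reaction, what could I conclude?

An internal disulfide is a familiar source of fast bands, but boiling with fresh DTT deals with that. What remains is my habit of reading "further down" as "lighter". Small acidic proteins often break that rule, because they bind SDS poorly and their mobility is hard to predict from mass.

Applied here, the habit would have me call the new band a cleavage product and report no octanoylation, possibly while looking straight at it.

His-tagged E. coli GcvH shows why I mustn't. Its octanoylated form runs below its apo form on 12% SDS-PAGE, with a clearer gap than on a 12% native gel. Since the cause is unknown, I can't carry that over to the human protein as fact. I could conclude only that the band is a candidate product.

I'd get an intact mass, which should show a gain of 126 Da for octanoylation or a loss for clipping. Then I'd run verified modified and unmodified protein, separately and mixed, on SDS and native gels. If the modified standard matches the fast band and SDS resolves it well, I'll quench future reactions in 1× SDS loading buffer and read the lower band as product.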